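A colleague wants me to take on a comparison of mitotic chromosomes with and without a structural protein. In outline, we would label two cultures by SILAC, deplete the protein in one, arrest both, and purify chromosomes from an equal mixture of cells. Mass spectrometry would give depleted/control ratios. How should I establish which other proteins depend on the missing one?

I'll begin with the core histones, before any normalization. In DT40 cells lacking SMC2, this design makes them appear reduced by almost half, although the recovered chromosomes retain their histones per DNA. Rescaling to H4 doesn't by itself yield interpretable ratios. The evidence is narrow, and other proteins, cell lines or isolation methods besides polyamine-EDTA may behave differently, so my own sample has to tell me.

A collective shift would mean a new comparison. I'd choose a depletion time that keeps at least 80% of cells in mitosis, limiting nuclear contamination. Most importantly, I'd isolate the two sets of chromosomes separately but identically, pooling three preparations each, and mix equal DNA as measured by PicoGreen. From there they'd travel together.

With histones now comparable, I'd calculate each protein's ratio divided by H4's. Were they still unequal, I'd first recheck the DNA assay and entertain a real change. Small differences would have to recur in independent pools.

I'll keep the outline if the raw histones balance, and switch to equal DNA if they shift together.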